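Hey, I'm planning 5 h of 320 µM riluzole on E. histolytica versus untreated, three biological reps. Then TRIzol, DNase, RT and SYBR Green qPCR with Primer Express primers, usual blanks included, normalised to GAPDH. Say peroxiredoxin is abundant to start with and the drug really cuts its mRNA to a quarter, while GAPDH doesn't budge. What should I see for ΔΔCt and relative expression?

A fall to a quarter means that peroxiredoxin needs two more doublings to reach threshold, provided that the handling treats both samples alike.

Riluzole at 320 µM, along with its solvent, may round up, detach or kill some amoebae, so the treated cultures could yield less RNA. That loss affects both transcripts and cancels on normalisation to a stable GAPDH. Drug carried into the reactions could in principle inhibit enzymes or disturb fluorescence, but removal of the medium, phase separation, precipitation and ethanol washing should leave very little. TRIzol also inactivates the amoeba's abundant nucleases, and traces of phenol or guanidine would tend to delay both assays together.

The DNase step matters because most Entamoeba genes lack introns and peroxiredoxin has several gene copies, so surviving genomic DNA would amplify just like cDNA. It would need to supply about 10% of the untreated signal to move the result from 0.25 to roughly 0.32. With an abundant transcript and DNase-treated RNA, that is unlikely, and a no-RT control seven or more cycles later puts it below 1%. Primer dimers, which SYBR Green also detects, are similarly minor at early Ct values.

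Finally, AT-rich templates can amplify less efficiently, but the effect here is small. At 90% efficiency, a fourfold drop gives a shift of about 2.16 cycles, which the standard formula reads as 0.22. Reverse transcription may favour one transcript over the other, but it does so in both groups and cancels.

The expected ΔΔCt, calculated as treated minus untreated, is therefore about +2, and relative expression is 2^(−2), or about 0.25. With equal RNA input, peroxiredoxin should cross threshold about two cycles later after riluzole while GAPDH stays put, corresponding to a 75% reduction.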